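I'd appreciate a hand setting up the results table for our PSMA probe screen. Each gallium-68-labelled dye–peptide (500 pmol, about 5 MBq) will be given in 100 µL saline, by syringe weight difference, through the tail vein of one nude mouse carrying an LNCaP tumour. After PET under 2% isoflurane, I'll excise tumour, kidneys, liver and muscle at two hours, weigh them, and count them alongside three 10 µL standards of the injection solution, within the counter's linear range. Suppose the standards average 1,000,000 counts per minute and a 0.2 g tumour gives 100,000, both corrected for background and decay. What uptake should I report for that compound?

Let's follow the dose from syringe to counter. Each 10 µL standard gives 1,000,000 counts per minute, so 100 µL contains 10,000,000. Our tumour holds 1% of that.

Could the plastic keep some? Dye–peptides in saline can adsorb, and weighing records only the liquid delivered. At 5 µM with brief contact, we would roughly expect losses of a few per cent, perhaps more for a very hydrophobic dye. Even a 10% loss would only move our answer from 5.0 to 5.6, and measuring the emptied syringe would flag a sticky compound.

Weighing also cannot tell us whether everything entered the vein. With one mouse per compound, a bad injection could alter the ranking, but halving uptake would require about half the dose to remain in the tail. That would be conspicuous on PET with the tail in view, while ordinary small residues would barely matter. Nothing here suggests a miss.

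So we divide 1% by 0.2 g and report 5% of the injected dose per gram (5 %ID/g) at two hours, labelled as one mouse. That assumes a syringe weight difference of about 100 mg, so in the table we should scale each dose to its actual weighed volume.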